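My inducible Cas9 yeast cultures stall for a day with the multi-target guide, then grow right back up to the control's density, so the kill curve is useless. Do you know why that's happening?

Most likely the cutting works, and cells that escape it take over. One escaper in 10,000 needs only about 13 doublings to reach your starting cell number, roughly a day or two in galactose, and it catches up once the control saturates.

Isolate several regrown clones and induce them again beside the original strain.

- If they no longer stall, they have probably lost or inactivated Cas9 or the guide. In a diploid with one integrated Cas9 copy, cutting at dispersed repeats probably drives that loss itself, through loss of heterozygosity or chromosome loss. Such escapers often carry rearrangements, so do not treat them as unedited. Supply Cas9 and the guide afresh, separately, to see which restores killing. Maintain selection, use fresh transformants and keep stocks repressed. A second Cas9 copy may help if Cas9 is what fails.
- If they resist even fresh Cas9 and guide, repair has probably removed the targets. This is plausible with only a few sites, so sequence them and change guides.
- If they stall again, they probably repaired the damage or escaped induction. Refresh the inducer and, for a GAL promoter, pregrow in 2% raffinose before adding 2% galactose.

For the kill curve, count colonies, because arrested cells swell and dead ones still contribute to OD. Plate dilutions on repressing medium at 0, 2, 4, 8, 12 and 24 hours, normalize to time zero and compare with a no-guide control. Plating with and without selection also reveals plasmid loss.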